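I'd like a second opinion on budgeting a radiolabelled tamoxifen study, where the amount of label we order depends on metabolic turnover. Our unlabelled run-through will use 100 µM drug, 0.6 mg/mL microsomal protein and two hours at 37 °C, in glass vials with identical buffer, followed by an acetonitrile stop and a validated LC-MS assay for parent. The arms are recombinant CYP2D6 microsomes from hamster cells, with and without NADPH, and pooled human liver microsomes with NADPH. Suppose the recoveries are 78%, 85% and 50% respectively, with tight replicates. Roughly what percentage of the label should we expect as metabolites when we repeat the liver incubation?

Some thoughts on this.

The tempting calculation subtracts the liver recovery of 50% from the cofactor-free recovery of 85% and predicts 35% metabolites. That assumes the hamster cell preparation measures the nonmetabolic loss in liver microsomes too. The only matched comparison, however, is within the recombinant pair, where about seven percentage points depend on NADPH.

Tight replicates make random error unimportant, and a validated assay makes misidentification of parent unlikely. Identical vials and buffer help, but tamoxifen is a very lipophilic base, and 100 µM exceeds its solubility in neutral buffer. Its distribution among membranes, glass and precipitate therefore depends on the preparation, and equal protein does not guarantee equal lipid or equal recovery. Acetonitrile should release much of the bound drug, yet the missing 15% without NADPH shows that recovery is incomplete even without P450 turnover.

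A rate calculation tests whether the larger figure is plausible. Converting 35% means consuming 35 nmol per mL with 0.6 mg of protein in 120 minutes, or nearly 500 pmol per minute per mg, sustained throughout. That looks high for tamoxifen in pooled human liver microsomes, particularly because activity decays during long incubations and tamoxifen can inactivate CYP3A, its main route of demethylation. That casts doubt on 35%, but it supplies no replacement, since this pool's activity has not been measured. Do the recoveries at least set a minimum? They do not. Liver microsomes without NADPH might also return about 50%, leaving almost no turnover, and every stated result would still hold.

Sharing a control would be reasonable if recovery without NADPH had already been shown to be equal across preparations. Here a very hydrophobic, poorly soluble drug meets two different kinds of membrane, and only parent is assayed, so any difference in recovery is scored as metabolism. A small amount of experimental data indicates that these differences can reach tens of percentage points, even in glass at matched protein. The borrowed control could account for the entire apparent conversion, and a label order based on it could leave too little radioactivity in metabolites to measure.

The percentage to expect is therefore undetermined and may be very small. I would give no provisional budget figure. Add the same liver pool without NADPH to the unlabelled run, with identical incubation and extraction, and quantify the main metabolites by LC-MS against standards in both liver arms. Parent depletion is usable if it clearly exceeds that matched background and its scatter. Otherwise, order the label from the measured net metabolite formation.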